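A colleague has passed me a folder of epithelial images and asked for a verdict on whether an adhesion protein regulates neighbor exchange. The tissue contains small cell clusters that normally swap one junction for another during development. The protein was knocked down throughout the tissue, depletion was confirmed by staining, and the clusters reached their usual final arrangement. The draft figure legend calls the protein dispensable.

I should recommend removing the protein from a few cells at a time and scoring clusters by exactly which cells lack it. A junction's fate may depend on its adhesion relative to its competitors. Tissue-wide knockdown can weaken them together and leave the outcome unchanged, so even perfect depletion and a much larger folder would not settle this.

I will ask for small, marked clones expressing the same RNAi. If we move to a mutant, we should use one allele for both FLP/FRT clones and uniform loss. Each cluster then needs a map of positions and genotypes that includes its surrounding cells, because the relevant adhesion could lie on the outside of the group.

My table must distinguish depletion in the pair losing contact, in the pair gaining contact and in the surrounding cells, with separate rows for one or both members of a pair. This is where the analysis could most easily go wrong. If only one arrangement is sensitive, merging the rows may make it disappear.

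I will wait until wild-type clusters have finished, then assign one of four outcomes: old junction retained, stalled four-way vertex, completed exchange or abnormal sorting. Each row gets the number defective divided by the number scored. My references will be fully wild-type clusters in that tissue and uniformly depleted clusters. If mixed clusters do worse than both, differences between neighbors probably matter. I would then check that the sensitive positions agree with where the protein sits and with mosaics of its binding partner.

I must keep the claim modest. The balance explanation is inferred from limited work in one tissue, and disrupting exchange with an artificial difference does not show that a natural difference powers it. Normal results across well-sampled rows would support a firmer negative. For now, the legend should read, "Exchange was completed after uniform knockdown; effects of unequal levels between neighbors were not tested."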